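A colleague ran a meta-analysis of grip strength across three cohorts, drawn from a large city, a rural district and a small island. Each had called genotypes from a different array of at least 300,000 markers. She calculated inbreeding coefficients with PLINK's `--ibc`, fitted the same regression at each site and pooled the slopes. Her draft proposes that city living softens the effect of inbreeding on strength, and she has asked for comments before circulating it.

The recessive variants behind inbreeding depression appear to be mostly rare, so arrays capture them best through long stretches that are identical by descent. Being homozygous by luck at common SNPs says little about them. Her coefficient, F_UNI, includes that luck, which makes up more of its variance where parents are seldom related. The city could therefore show a flatter slope with identical biology.

I recommend repeating the analysis as follows.

1. Treat each array and ancestry separately. Use unpruned, unimputed autosomal calls, excluding SNPs below 5% minor allele frequency and SNPs or people missing over 3% of calls.
2. Find runs of homozygosity longer than 1.5 Mb. Their summed kilobases divided by 3,000,000 give F_ROH.
3. Model strength on F_ROH, age, sex and ten or more principal components, and pool those slopes.
4. For each cohort, calculate β_ROH × var(F_ROH)/var(F_UNI). If this approximates her original slopes, attenuation could explain the apparent urban protection.

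Published support for this explanation is uneven. She should also enter both measures together and confirm that F_ROH takes most of the effect.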